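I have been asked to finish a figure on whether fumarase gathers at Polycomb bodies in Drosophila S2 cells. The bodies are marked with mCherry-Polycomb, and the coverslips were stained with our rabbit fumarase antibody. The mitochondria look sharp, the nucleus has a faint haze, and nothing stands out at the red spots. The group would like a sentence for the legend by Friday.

First I must try this antibody on bodies that visibly contain fumarase. It could stain everywhere else yet fail there, and staining mCherry wouldn't reveal hidden fumarase epitopes. I'll coexpress the marker with GFP-fumarase, dropping the mitochondrial presequence but keeping the epitopes, and stain identically in far-red. If staining follows GFP into the bodies, I can write "no detectable enrichment". If it finds only diffuse fusion, or GFP never enters them, I'll write "undetermined". Nobody knows how common such misses are, so I need to check my own antibody.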